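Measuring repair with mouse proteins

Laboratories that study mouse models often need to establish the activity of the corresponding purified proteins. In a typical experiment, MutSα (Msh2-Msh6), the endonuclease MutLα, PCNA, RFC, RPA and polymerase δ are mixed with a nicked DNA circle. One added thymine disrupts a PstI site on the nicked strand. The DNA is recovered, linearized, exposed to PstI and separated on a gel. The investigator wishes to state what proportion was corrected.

Fragments on such a gel can arise in two ways. Synthesis may replace the faulty strand and restore the site. Alternatively, PstI nicks the strand lacking the insertion, and a MutLα nick within about five nucleotides on the other strand finishes the break. Controls lacking MutLα or its activators hide this second route and make repair appear greater than it is.

This behavior is known from manganese-stimulated yeast reactions without Exo1. It may be smaller in magnesium alone, and its extent with mouse proteins must be measured.

1. Expose a supercoiled, covalently closed substrate to PstI by itself. Relaxation to nicked circles indicates single-strand cutting. Verify this with synthetic heteroduplexes bearing a nick close to the mispair.
2. If the question allows, adopt a cytosine-cytosine mispair, which is considerably less vulnerable but still needs testing.
3. Prepare the decisive control by withholding only the polymerase. MutSα and every other protein, along with the DNA, nucleotides and metals, must remain so that incision continues.
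4. Express cleavage in each double digest as 100 × fragments / (fragments + full-length linear DNA). Present both percentages and subtract the control from the full reaction. The difference is an estimate, because synthesis can rescue some molecules that would otherwise score as background.
5. Establish once that the control signal disappears when MutLα is catalytically inactive.

Synthesis does not itself prove recognition, since polymerase δ can rebuild the site through strand displacement. Lower enzyme levels, a 3′ nick or polymerase ε reduce this contribution. Do not correct for it by subtracting a MutSα-free reaction. The yeast complex suppresses displacement, so its absence can inflate background. Instead, look for loss of repair with the mouse equivalent of yeast Msh2-Msh6(F337A), a mispair-binding mutant that preserves suppression.

Suppression is not universal, and human MutSα does not appear to affect DNA2-promoted displacement. Greater displacement without the mouse complex than with its mutant would indicate that it applies.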